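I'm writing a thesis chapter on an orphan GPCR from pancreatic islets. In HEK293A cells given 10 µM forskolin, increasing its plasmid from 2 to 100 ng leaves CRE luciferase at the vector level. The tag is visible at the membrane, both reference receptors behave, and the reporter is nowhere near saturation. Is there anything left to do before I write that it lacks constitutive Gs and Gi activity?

Yes, because a receptor activating both could produce exactly this result, with each extra nanogram strengthening two effects that cancel. Repeat your titration without forskolin, where Gs shows best, and at calibrated low and high doses, starting with 5 and 50 µM. High forskolin favors seeing Gi. Normalize to equally treated vector wells.

Then block Gi/o with pertussis toxin at low forskolin and look for stimulation. Separately, look for suppression in Gαs/olf knockout cells, after confirming they respond adequately to forskolin. Until then, your chapter can claim only no net change at 10 µM.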